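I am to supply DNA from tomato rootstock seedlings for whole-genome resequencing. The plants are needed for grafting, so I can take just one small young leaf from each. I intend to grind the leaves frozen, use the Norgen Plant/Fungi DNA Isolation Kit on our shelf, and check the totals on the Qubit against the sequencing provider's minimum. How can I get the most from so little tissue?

Young tomato leaf going into the Norgen kit is the pairing that matters here, because it is one where the usual 65°C incubation lowers recovery. My instinct with a scarce sample is to heat it thoroughly, yet that would leave me only about two thirds of what an unheated lysis gives. Near a provider's minimum, I can't spare the other third. Skipping the heat won't make the DNA look any more degraded on a gel, either. I'll lyse on the bench, at about 25°C for 10 minutes, and otherwise work as normal.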